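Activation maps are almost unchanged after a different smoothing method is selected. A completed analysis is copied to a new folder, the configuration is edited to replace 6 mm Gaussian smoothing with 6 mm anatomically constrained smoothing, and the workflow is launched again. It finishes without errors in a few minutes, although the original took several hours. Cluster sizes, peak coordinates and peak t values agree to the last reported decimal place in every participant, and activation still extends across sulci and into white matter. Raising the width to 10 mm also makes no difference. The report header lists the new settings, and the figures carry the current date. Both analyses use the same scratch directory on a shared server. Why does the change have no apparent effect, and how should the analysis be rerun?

The workflow is almost certainly reusing cached results from the shared scratch directory. A run of minutes instead of hours, with identical statistics even at 10 mm, means the new smoothing never reached the model. Probably the cache check ignores the smoothing settings, or steps are skipped whenever their outputs exist, including those copied into the new folder. The header and figure dates show only that the report was regenerated.

To confirm this, search the log for cached or skipped steps, and compare checksums and modification times for the smoothed time series and statistical maps in both analyses. Resolve any symbolic links too, since the copy may still point to the original files.

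For the rerun, create empty output and scratch directories, bring over only the inputs and configuration, and check for absolute paths to the old analysis. Don't clear the shared scratch directory, because other jobs may depend on it. To save time, you can supply preprocessed data as input, provided they are unsmoothed, and recompute everything from smoothing onward.

Start with one participant, running 6 mm Gaussian, 6 mm constrained and 10 mm constrained smoothing in separate directories. The Gaussian run should reproduce the original, the difference images between runs should be clearly nonzero, and residual smoothness (from 3dFWHMx, for example) should rise at 10 mm. The constrained maps should also spread less into white matter, although some overlap across sulci can remain from voxel size and veins.

If a clean run still gives identical results, inspect the smoothing command actually executed and the file the model reads. The setting may be misspelled or overridden, or the model may be reading the wrong series. Failing that, smooth outside the workflow and feed in the result with internal smoothing turned off.

Once the test passes, run everyone and recompute any cluster thresholds that depend on smoothness. Discard the mislabeled reports, and include the method and width in future scratch directory names.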